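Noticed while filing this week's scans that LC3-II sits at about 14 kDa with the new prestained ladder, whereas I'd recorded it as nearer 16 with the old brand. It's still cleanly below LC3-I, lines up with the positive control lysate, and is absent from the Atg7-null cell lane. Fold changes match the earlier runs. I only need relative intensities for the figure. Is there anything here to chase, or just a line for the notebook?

Just a line for the notebook. LC3-II normally runs at about 14 to 16 kDa, so both readings are where you'd expect them.

The difference almost certainly comes from the ladder. The dyes on prestained markers change how they migrate, and each manufacturer assigns its own apparent sizes, which also depend on the gel and running buffer. A disagreement of 2 kDa between brands is ordinary, especially near the bottom of a gel, where you're estimating between a couple of fairly broad bands.

Your controls identify the band much better than any ladder could. It sits below LC3-I, matches the positive control, and disappears in Atg7-null cells, which can't lipidate LC3. The marker plays no part in the intensity measurement, and your fold changes agree, so there's no reason to rerun anything or set the earlier blots aside.

While you have the scans out, a little filing will cover it:

- Record the new ladder's brand, lot and date of first use, so anyone comparing old and new scans can see why the apparent size changed.
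- Label the figure bands as LC3-I and LC3-II, and show the marker positions from that particular blot, without assigning LC3-II an exact mass.
- Keep the uncropped scans with the ladder and control lanes visible, since journals often ask for them.

For the entry, something like this would do: "Changed prestained ladder brand. LC3-II now reads about 14 kDa, previously about 16. Band runs below LC3-I, matches the positive control and is absent in Atg7-null lysate. Fold changes are unchanged."

Then carry on quantifying as before, normalising to the controls within each blot.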